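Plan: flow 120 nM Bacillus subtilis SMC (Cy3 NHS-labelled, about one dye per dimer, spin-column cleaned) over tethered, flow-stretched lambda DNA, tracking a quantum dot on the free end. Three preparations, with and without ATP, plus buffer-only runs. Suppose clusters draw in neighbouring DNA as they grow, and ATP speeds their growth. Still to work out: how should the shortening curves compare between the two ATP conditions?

If clusters reel in DNA as they grow, the quantum dot should move towards the tether at a rate that follows cluster growth. I want to check whether anything else in the flow cell could break that link.

The Cy3 comes to mind first, because NHS labelling removes a lysine's positive charge and adds a somewhat hydrophobic group, which could weaken DNA binding or alter clustering. But one dye per dimer modifies one of well over a hundred lysines, at varying positions, and roughly a third of dimers will carry none. To erase the ATP effect, labelling would have to hit a critical site in much of the protein, which is unlikely. The same preparation also serves both conditions, so modest damage, spin-column losses or residual free dye would be shared.

ATP also binds magnesium, and free magnesium can influence protein binding to DNA. That would matter if ATP approached or exceeded the total magnesium. With the usual magnesium excess I expect a small shift, and adding ATP as its magnesium complex takes care of it.

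Finally, the quantum dot or protein-coated DNA could stick to the surface. That would produce abrupt stalls with a loss of sideways fluctuation, which I could recognise, and it would have to affect many tethers in one condition preferentially to reverse the comparison. The buffer-only runs cover drift and spontaneous changes in extension.

So I expect DNA to shorten in both conditions, with a steeper decline and an earlier half-compaction time with ATP, and a shorter lag if clusters must grow before shortening becomes visible. Buffer-only traces should stay flat. The curves may converge once most of the DNA is gathered up, so I would compare early slopes or half-times at the same flow rate. The supposition gives the direction of the difference, but not its size.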